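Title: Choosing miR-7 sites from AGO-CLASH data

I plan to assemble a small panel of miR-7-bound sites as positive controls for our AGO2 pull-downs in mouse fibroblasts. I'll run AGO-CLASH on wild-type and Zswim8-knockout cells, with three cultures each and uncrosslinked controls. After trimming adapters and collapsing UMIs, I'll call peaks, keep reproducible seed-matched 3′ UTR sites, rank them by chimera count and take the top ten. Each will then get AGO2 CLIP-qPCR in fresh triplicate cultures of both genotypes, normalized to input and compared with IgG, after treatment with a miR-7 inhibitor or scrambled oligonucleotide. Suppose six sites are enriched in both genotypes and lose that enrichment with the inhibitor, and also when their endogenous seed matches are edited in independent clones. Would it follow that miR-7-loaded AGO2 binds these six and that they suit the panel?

An AGO2 molecule carrying miR-7 can meet two different fates on finding a partner. At an ordinary seed match it binds, represses and eventually leaves. At an extensively paired trigger, such as the one in Cyrano, it can recruit ZSWIM8 and be destroyed, exposing the miRNA to decay. Knockout cells may therefore hold more miR-7 and occupy sites that are barely used in wild-type cells. That could distort the ranking, but the six sites are enriched in both genotypes. Even if one were a decay trigger, it would still be bound, which is all the panel requires.

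After lysis, AGO2 encounters RNAs it may never have met in the cell, and ligation favors some pairs over others. Chimera counts also reflect transcript abundance. However, those counts only nominate candidates. The uncrosslinked controls help expose associations formed in the lysate, while input-normalized CLIP-qPCR in fresh cultures tests each site without relying on chimera formation.

During inhibitor treatment, cells may derepress targets and change other transcripts indirectly. Input normalization accounts for altered abundance, and the scrambled oligonucleotide covers general transfection effects. Inhibitor released from endosomes at lysis could block miR-7 late, but it could not undo covalent crosslinks already made in the living cell.

A neighboring site bound by another miRNA could also enrich the same amplicon, and a seed edit could disturb local structure or an overlapping site. Neither readily explains why a miR-7 inhibitor removes the signal too. Conversely, an indirect inhibitor effect would not explain dependence on the precise endogenous seed match in independent clones. The two tests cover each other's main weaknesses.

On the supposed results, it is reasonable to conclude with high confidence that miR-7-loaded AGO2 binds these six sites in these fibroblasts. This does not establish repression or relative affinity, but positive controls need neither. The risk of misassignment is low, and the sites have already performed in the kind of pull-down they will monitor, so go ahead with the panel as planned.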